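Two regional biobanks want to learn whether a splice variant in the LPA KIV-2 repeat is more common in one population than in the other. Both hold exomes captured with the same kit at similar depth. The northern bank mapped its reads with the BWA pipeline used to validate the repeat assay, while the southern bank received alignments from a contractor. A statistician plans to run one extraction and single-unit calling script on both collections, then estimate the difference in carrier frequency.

Begin with what the caller sees. If R is a person's full read set, A the genome alignment, E the extraction, and C the single-unit realignment and calling, then

calls = C(E(A(R))).

Sharing C and E leaves A uncontrolled. It allocates reads between KIV-2 and similar kringles, so true variant reads can vanish and foreign ones enter before C starts.

Each alignment thus has its own sensitivity s and false-positive rate u. For true carrier frequency p, the expected observed frequency is

q = sp + u(1 − p).

With equal p in both populations, the apparent difference is still pΔs + (1 − p)Δu. More participants will not shrink this bias.

To remove the alignment's contribution, make A identical. Group each entire southern BAM by read name, convert to paired FASTQ, and remap to the whole genome using the northern aligner, version, options, and reference. Then extract, call, and compare frequencies.

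The size of such bias is poorly characterized, even for nominally equivalent aligners. Omit remapping only if headers prove identical pipelines or a subset gives matching calls both ways. Check each bank against amplicons separately.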